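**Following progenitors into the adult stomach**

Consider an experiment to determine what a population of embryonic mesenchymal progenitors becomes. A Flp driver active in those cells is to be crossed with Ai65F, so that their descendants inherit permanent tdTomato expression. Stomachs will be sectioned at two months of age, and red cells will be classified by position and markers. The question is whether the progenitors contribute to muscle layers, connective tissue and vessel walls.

Red vessels alone do not demonstrate descent. Ai65F labels many gastric vessels without Flp, a finding that rests on consistent images rather than counts. Examine age-matched reporter-only stomachs with equal reporter copy number and identical microscope settings, plus wild-type tissue for autofluorescence. Assign to the lineage only labeling that those controls lack. This comparison cannot identify true descendants within vessels already carrying background. Follow up vascular label that requires the driver, but where both groups show it, treat it as probable background and leave vessels off the fate map unless independent evidence places them there.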